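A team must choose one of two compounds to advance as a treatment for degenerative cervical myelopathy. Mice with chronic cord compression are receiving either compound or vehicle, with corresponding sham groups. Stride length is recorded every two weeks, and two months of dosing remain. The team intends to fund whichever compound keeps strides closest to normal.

Write, schematically, stride loss = weakness effect + guarding effect. A compound that shrinks the first term but enlarges the second through pain can shorten strides while protecting movement, and wrongly lose funding.

Two unknowns require further measurements. Track sensitivity with von Frey and tail flick tests alongside gait. Minimize guarding by unloading the paws, which gives endpoint swim speed = distance ÷ time. Corroborate with rotarod, only at the end, since training might itself change the weakness term.

Therefore, rank motor benefit by those two performances relative to shams, and weigh pain separately when choosing.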